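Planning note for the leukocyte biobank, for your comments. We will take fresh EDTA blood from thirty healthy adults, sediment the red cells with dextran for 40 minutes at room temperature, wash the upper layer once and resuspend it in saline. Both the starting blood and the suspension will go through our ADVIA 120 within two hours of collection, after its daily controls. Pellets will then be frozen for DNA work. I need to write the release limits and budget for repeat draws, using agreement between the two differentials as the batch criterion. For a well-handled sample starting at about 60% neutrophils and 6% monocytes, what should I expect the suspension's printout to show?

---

Dextran aggregates red cells and leaves most leukocytes in the upper layer. Some are carried down, and monocytes can stick to plastic, but EDTA and a single wash should keep selective losses modest. Two hours allows little ageing. The true composition should therefore remain fairly close to 60% neutrophils and 6% monocytes.

The suspension then enters an analyser that identifies these cells by chemistry. The ADVIA 120 exposes them to detergent, fixative, heat and a peroxidase stain, then classifies them by scatter and absorbance. That sequence is balanced for whole blood, in which plasma proteins and red cells take up detergent and blood constituents consume peroxide. Washing into saline removes most of that material, so the leukocytes meet effectively different reaction conditions. Daily controls would not reveal this, because they do not resemble a saline suspension.

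Neutrophils are distinguished from monocytes largely by stronger peroxidase staining. If they lose enzyme or stain less well, they move into the monocyte region, or further into the large unstained cells. Misplacing just a fifth of them into the monocyte region would turn 60% and 6% into 48% and 18%, with no cells lost. That is an illustration rather than a forecast, but it shows how a perfectly good DNA pellet could fail release, and a repeat draw would probably fail in the same way.

The printout is therefore at real risk of disagreeing with the starting blood, most plausibly through falsely low neutrophils and high monocytes or unstained cells, possibly with flags. The direction is a tentative inference, and the size cannot be predicted. Before writing limits, compare the first few paired samples by stained smear or flow cytometry. Base release on that independent differential unless the ADVIA proves to agree, and budget no repeat draws for analyser disagreement alone.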